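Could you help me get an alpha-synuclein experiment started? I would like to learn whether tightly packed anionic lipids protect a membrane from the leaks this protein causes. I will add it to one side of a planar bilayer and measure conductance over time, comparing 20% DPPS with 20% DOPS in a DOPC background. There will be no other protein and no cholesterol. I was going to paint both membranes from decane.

Your saturated lipid, DPPS, does not dissolve in decane; the evidence is bench experience, without solubility figures. Keep it anyway, because replacing it with DOPS changes how membrane-penetrating proteins such as synaptotagmin-1 behave.

Starting from water works for SNARE-containing bilayers and is the first thing to try for yours. Pipette 5 µl of 30 mM aqueous lipid over the aperture and vacuum-dry horizontally for 60 minutes. Mount promptly, add trans buffer, press the cup to unplug it, fill cis, and reseal with plain decane. Prepare both mixtures identically, then add alpha-synuclein.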